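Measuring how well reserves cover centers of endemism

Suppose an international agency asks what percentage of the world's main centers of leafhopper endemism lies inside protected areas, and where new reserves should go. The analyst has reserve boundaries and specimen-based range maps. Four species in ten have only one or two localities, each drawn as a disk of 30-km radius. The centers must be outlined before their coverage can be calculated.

Coverage is meaningful only if the centers are real. Inverse-area weights pile onto the disks, which usually understate ranges, and so steer reserves toward collectors' stops. Instead, sum **1/(range area + c)** across the species in each equal-area cell. Begin with **c = 60,000 km²**, roughly twenty disks, because a disk-sized correction is too weak. This value is an unvalidated rule of thumb, so try values from zero to 120,000 km². Take the smallest that suppresses most isolated spots while retaining well-documented small centers. Then overlay the reserves, reporting how coverage varies with c.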